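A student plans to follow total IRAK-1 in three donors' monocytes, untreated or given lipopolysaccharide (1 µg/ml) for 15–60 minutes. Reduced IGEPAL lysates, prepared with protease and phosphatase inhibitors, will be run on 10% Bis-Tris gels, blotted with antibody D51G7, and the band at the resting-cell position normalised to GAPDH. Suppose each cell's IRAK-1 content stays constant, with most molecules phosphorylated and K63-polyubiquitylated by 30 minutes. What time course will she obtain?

The measurement depends on where IRAK-1 runs as well as on how much is present. In resting monocytes it forms a band at about 80 kDa. Hyperphosphorylation slows it to roughly 100 kDa, and each ubiquitin adds about 8.5 kDa, spreading it into a high-molecular-weight smear. K63 chains do not normally direct proteasomal destruction, but they do move the protein out of the region being quantified.

Could the modifications come off in the lysate and restore the band? Some ubiquitin may be lost without a deubiquitylase inhibitor, but the phosphatase inhibitors should preserve the phosphorylation shift. Reduction removes neither modification, and GAPDH only corrects for loading. To recover the true total, she would need to treat lysates with both a phosphatase and a deubiquitylase such as USP2.

She will therefore see a steady untreated signal, while the stimulated signal probably starts falling by 15 minutes, is mostly gone by 30 and stays low at 60. It will look like degradation in all three donors, although their IRAK-1 content is unchanged.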